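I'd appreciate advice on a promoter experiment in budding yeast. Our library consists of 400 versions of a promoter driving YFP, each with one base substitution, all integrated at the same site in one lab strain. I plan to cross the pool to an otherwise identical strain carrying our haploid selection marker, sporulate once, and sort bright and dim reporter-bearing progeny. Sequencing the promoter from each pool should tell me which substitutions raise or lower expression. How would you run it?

Run it with the single sporulation you propose. Each reporter-bearing cell has one substitution in a uniform background, and you will read that substitution directly.

I would advise differently for a genome-wide map between divergent strains. There, neighboring variants travel together and are selected for their summed effect. For yeast reporter expression in those crosses, three meioses bring out considerably more loci than one, and extra sorts are no replacement, though results differ between labs and call for a one-meiosis comparison. Your substitutions sit in separate cells. None has a linked variant masking it, and none needs to be resolved from others under a shared peak.

Select the haploids, grow them together, and gate the middle 80% by size. Collect the upper and lower 5% of size-corrected YFP, then amplify and sequence the promoter from both pools. For every substitution, calculate the log ratio of its frequency in the bright pool to its frequency in the dim pool, and rank all 400 by that score.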